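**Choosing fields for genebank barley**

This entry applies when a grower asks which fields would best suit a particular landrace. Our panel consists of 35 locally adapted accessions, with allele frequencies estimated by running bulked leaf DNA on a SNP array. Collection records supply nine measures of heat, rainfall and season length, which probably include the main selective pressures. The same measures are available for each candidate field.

Fitting all variables together is customary, but few accessions and correlated predictors make the coefficients noisy.

1. Standardize origins and fields identically, so differences are comparable.
2. Fit one latent factor mixed model per variable, because double-counting can cost less than that noise.
3. Stack the effects as columns of B, with L SNP rows, to preserve cross terms.
4. Compute dᵀBᵀBd/L for each origin-to-field difference d. Prefer low values, which indicate less mismatch.
5. Check ranks by omitting each accession and against environmental distance, since only simulations support this.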